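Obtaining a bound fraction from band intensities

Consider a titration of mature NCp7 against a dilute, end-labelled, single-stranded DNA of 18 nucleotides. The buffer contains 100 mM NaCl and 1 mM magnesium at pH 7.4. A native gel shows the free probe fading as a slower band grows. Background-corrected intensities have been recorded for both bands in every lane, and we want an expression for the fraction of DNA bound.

Count the slower band as bound DNA, as usual. Binding adds mass and neutralizes charge, and both effects reduce mobility. NCp7 can overcome them on long, dilute single-stranded circles with magnesium by collapsing the coil, which produces a fast complex. An 18-nucleotide probe has no large coil to collapse, so retardation remains the right readout.

Each molecule carries one label. If binding leaves its signal k unchanged, the shifted intensity is S = k × bound DNA and the free intensity is F = k × free DNA. Dividing cancels k, giving fraction bound = S/(S + F).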